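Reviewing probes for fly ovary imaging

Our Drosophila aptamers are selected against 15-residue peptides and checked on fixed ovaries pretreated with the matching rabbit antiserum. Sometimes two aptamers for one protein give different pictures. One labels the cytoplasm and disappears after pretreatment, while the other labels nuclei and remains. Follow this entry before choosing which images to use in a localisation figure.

Neither observation disqualifies the nuclear probe. Antibodies may leave half the peptide free, and epitope exposure can differ between compartments. Evidence on how often this occurs is sparse, so test each pair.

1. Coat protein A beads with the antiserum, wash, and incubate for one hour with or without 3 µM peptide. Wash three times to leave only captured peptide.
2. Apply each aptamer separately at 1 µM for one hour. The blocked one serves as the negative control.
3. After three washes, elute with 0.15 M NaOH, neutralise with equimolar HCl, and run replicate real-time PCR against standards. Divide copies with peptide by copies without. Enrichment of the nuclear probe alone supports separate epitopes.
4. Stain with 250 nM aptamer pre-incubated with, and still containing, a 50-fold molar excess of recombinant target. Genuine signal should decline, while an unrelated aptamer's should persist.
5. Blot an aptamer pull-down from ovary homogenate to confirm endogenous binding, and see whether heat-induced antigen retrieval brings the patterns together.
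6. Retain the probe if the binding tests agree, and suspect off-target staining if they fail with valid controls. Null tissue remains the stronger check.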